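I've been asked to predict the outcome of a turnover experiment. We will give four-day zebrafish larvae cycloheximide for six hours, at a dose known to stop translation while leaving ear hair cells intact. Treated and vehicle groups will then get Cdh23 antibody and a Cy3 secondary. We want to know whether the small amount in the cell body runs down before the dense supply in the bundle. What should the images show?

Dying cells would be the obvious confound, but this dose spares them. What bothers me is that we are looking for a decrease in something that starts out scarce. Once a quantity is beneath the detection limit, having less of it changes nothing in the picture.

Cell-body Cdh23 is in that position, since conjugated secondaries miss it in normal larvae while labelling the bundles. I therefore expect dark cell bodies in both groups, whatever the drug does. We could mistake rapid turnover for no response.

To see that pool I need amplification: biotinylated secondary at 1:250 overnight, avidin-biotin-peroxidase for 25 minutes, then fluorescent tyramide at 1:50 for about 20 minutes. I'll tune development on vehicle larvae until cell bodies stand clear of Cdh23-deficient and no-primary controls without plateauing. Then I'll develop both groups identically, report only relative changes, and reserve Cy3 for a parallel look at bundles.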